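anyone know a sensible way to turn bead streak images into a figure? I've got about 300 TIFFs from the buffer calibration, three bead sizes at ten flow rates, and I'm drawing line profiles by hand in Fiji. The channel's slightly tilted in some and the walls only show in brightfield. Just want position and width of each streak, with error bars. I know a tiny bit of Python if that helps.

I'd use a short Python script to straighten each image, average along the channel to get one profile, and measure the peak. You only need tifffile, scipy, pandas and matplotlib.

- Start with a CSV listing each file's bead size, flow rate, replicate and matching brightfield image.
- In Fiji, click two points along each wall in brightfield and save the coordinates. These give you the tilt and wall positions, and only need repeating when the chip or stage moved.
- Rotate both images with scipy.ndimage.rotate, transform the wall coordinates to match, and crop to the same stretch of channel. About 100 to 200 pixels long is reasonable, or less if it curves.
- Subtract the background and average along the flow direction. Convert pixels to distance from one wall, always using the same wall.
- Find streaks with scipy.signal.find_peaks, starting with a prominence around 20% of the maximum. Then peak_widths with rel_height=0.5 gives the full width at half maximum on a flat background. Save one row per peak so double streaks aren't lost.

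For the figure, make two panels showing position and width against flow rate, with one color per bead size. Express position as a fraction of channel width, and plot the mean and standard deviation across independent runs. If your roughly ten images per condition are frames from one run, say so in the caption, since those bars only show stability within that run.

Try ten images against your hand measurements first, and have the script save every image with the walls and peaks drawn on, so mistakes are easy to spot. Flag saturated images too, because clipped peaks inflate the width. Larger beads give wider streaks even when perfectly focused, so mark each diameter on the width panel.

If you'd rather stay in Fiji, record a rotation, rectangle selection and Plot Profile with the macro recorder, then batch it. That's quicker if the chip rarely moved.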